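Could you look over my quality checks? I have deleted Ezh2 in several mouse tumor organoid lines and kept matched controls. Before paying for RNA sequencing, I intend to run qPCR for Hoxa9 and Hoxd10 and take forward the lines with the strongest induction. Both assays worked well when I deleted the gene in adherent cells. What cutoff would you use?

The usual approach treats Hox induction as proof of Ezh2 loss, but that could make you discard good knockouts. The responding genes depend on how cells are grown. Mouse lung adenocarcinoma cells lacking Ezh2 switch Hox genes on in monolayers, yet leave them off as tumoroids or tumors. The likely cause is residual H3K27me3, which null tumoroids keep at Hox and other master-regulator promoters.

Set no Hox cutoff. Select lines by loss of EZH2 protein and reduced global H3K27me3, and sequence them even if both qPCR assays are blank.

Include adherent cultures and, if possible, sorted tumor cells. Estimate the genotype effect within each system, since pooling can cancel opposite responses. Read the unfiltered Hox counts, and record genes with essentially no reads as unexpressed, without quoting a ratio.

Then map H3K27me3 in the organoids and look for responders among tissue-lineage genes that lose it, as Foxp2 does in lung. The pattern is not established for other tissues, so let your counts and promoter maps show whether your lines follow it.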